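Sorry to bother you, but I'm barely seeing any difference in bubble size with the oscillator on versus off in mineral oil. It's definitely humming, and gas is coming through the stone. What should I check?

My first suspicion is that the pulses aren't reaching the stone. Humming only shows that something is vibrating, and long, soft tubing or a large air space can smooth the pulses away. Use short, stiff tubing, check for leaks, and move any filter or flowmeter upstream of the oscillator. If it's a fluidic oscillator, it may also need more flow to switch properly, so run it at its design flow, balance the two outlets and bleed off the excess.

The quickest check is a fast pressure sensor teed in just before the stone, since an ordinary dial gauge won't follow the pulses. Without one, try the same setup in water with a matching, oil-free stone. A clear effect there points to the oil, while no effect points to the oscillator, plumbing or stone.

If you've been switching back and forth, that may hide part of the difference. In viscous liquids, steady bubbles can stay smaller after oscillation, probably because pulses draw liquid into the pores. Waiting may not undo it, so check with a fresh, dry stone, taking all your off measurements before it sees any pulses.

If the pulses are arriving and the difference stays small, the oil's viscosity is the next suspect. Bubbles detach slowly, so each may grow through several pulses. Try half and then a quarter of your present frequency, followed by stronger pulses. Warming the oil to around 40 °C also helps test this, provided you compare on and off at the same temperature.

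Small bubbles could also be forming and immediately merging. Film the stone's surface in slow motion with a backlight, and if you see that, halve the flow through it.

For each comparison, use an off baseline taken before any pulsing, match the gas flow actually leaving the stone and let old bubbles clear, which can take many minutes in oil. Measure about 100 bubbles each way, because a 15% change is easy to miss by eye. If nothing helps, try a thinner diffuser or a single needle, as the stone itself may be damping the pulses.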